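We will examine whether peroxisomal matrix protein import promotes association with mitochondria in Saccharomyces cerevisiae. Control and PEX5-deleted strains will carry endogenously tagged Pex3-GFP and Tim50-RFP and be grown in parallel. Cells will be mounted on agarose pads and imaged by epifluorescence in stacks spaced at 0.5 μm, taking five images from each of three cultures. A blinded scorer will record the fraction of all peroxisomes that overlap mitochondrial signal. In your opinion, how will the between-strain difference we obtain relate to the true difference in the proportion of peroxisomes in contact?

Cells lacking Pex5 cannot import most matrix proteins, but they retain peroxisomal membranes, and Pex3-GFP still labels them. Those structures may differ in number from normal peroxisomes, which raises the question of whether having fewer would itself lower the overlap score.

It would if you counted contacts per cell or the fraction of mitochondria touched by a peroxisome. Your denominator, however, is the number of peroxisomes. As an illustration, four overlapping out of ten and two out of five both give 40%. Each peroxisome's chance of lying beside a mitochondrion depends on its tethering and on how much of the cell the mitochondrial network occupies. For abundance to matter, peroxisomes would have to compete for scarce attachment sites, which is unlikely with a handful of puncta beside an extensive network. Fewer peroxisomes would mainly cost some precision.

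As usual with epifluorescence, overlap includes near neighbours as well as true contacts, so the absolute fractions will run high in both strains. That shared background tends to compress a difference somewhat, because some released peroxisomes still overlap mitochondria by chance.

Your comparison should therefore give the correct direction and a reasonable, somewhat conservative estimate of the true difference. If import promotes association, the deletion strain will show the lower fraction. Calculate one value per culture and compare the strains using those three replicates each.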